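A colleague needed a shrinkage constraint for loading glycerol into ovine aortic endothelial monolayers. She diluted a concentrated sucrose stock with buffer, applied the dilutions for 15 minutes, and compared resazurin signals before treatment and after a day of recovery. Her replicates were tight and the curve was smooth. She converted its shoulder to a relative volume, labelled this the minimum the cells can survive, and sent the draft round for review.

As written, the draft could report injury peculiar to sucrose solutions as a volume limit of the cells. Adherent endothelium can tolerate NaCl better than sucrose at equal nominal osmolality, and tight replicates of one solute cannot expose that. The evidence covers few conditions and other groups' findings are mixed, so she should establish the difference in these cultures.

The essential revision is to repeat the experiment with matched sucrose and NaCl series. Both should share an isotonic HEPES saline containing calcium and magnesium, and rise by 500 from 500 to 4000 mOsm/kg.

The matching needs care, because sucrose nonideality may explain some of any gap. For molality m, she should allow m(1 + 0.095m) Osm/kg for sucrose and 1.85m to 2.0m for NaCl. A 1500 mOsm/kg solution thus requires about 375 g sucrose or 38 g NaCl per kilogram of water. Her dilutions should be estimated by averaging osmolalities by water mass, since a litre of 5 molal sucrose contains only about half a kilogram of water, and then checked by osmometry.

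Her assay can stay, with a baseline reading, simultaneous 15-minute exposures, a return to isotonic buffer, and a second reading after 24 hours in culture. Each final-to-initial ratio should be divided by that of identically washed isotonic controls. Each solute then gets its own fit of Y = A + (1 − A)/(1 + (ΔM/B)^C), in which ΔM is osmolality above isotonic and A, B and C are adjustable constants.

Agreement would support her interpretation. Disagreement calls for fresh osmolality readings and inspection for detachment. Viscous washing and salt entry are possible explanations, but neither is established.

She should report isotonic osmolality divided by a value safely before the more damaging curve declines, calling it a conservative minimum relative osmotically active volume. The complete glycerol protocol must then confirm it, with swelling and toxicity assessed separately.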